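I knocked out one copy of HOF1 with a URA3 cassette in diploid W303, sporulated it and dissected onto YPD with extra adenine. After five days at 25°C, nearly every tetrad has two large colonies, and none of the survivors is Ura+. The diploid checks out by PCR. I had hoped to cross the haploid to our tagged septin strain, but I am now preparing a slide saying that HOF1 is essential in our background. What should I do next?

Calling HOF1 essential would mistake death on one medium for an inability to live without the gene. Your pattern is expected for W303 hof1Δ on YPD at 25°C, and extra adenine does not prevent it. Most such spores will grow at that very temperature on synthetic glucose medium, so hold the slide and dissect again.

First, pour synthetic complete plates. One litre takes 6.7 g yeast nitrogen base with ammonium sulfate, 20 g glucose, 20 g agar and full supplements, including the adenine, histidine, leucine, tryptophan and uracil that W303 requires. Do not select for URA3 yet, because you need the wild-type sisters for comparison.

Next, digest as you did before and place the spores straight onto the new plates. Keep them at 25°C or a little cooler, since they fail at 30°C even on this medium. Allow about four to seven days, adjusting to what you see. The mutants will remain smaller than their sisters.

Then score the marker on synthetic agar lacking uracil, and divide the Ura+ count by the Ura− count. You are aiming for a figure close to one. Should it fall well short, share a single batch of tetrads between YPD and synthetic plates at 25°C and a cooler setting, and continue with whichever gives the best figure.

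Freeze several small segregants from different tetrads as soon as you can. Pass over any surprisingly healthy mutant, which could have adapted or picked up a suppressor. Use synthetic medium at 25°C for the patches, the freezer cultures and the septin cross. A habitual YPD mating plate or overnight culture would put the cells back in conditions that damage them.

Finally, examine the septins in both media before describing them as normal, because conditions that favor growth can conceal a defect. Why rich medium is harmful here is unknown, so test other sick strains individually before switching them.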